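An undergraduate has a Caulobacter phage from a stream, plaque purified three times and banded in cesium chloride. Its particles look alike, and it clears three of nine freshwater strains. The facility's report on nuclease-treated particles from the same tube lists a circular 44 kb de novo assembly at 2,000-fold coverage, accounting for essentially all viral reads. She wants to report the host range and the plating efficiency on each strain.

A lawn responds to every phage applied to it, so a stock's host range can combine those of its members. That matters when purity rests only on picking, banding and microscopy, all of which two similar-looking phages can pass together. Here, one deeply covered genome explains essentially all viral reads from the assayed tube. The stock is one phage within the detection limit, and she can proceed without mixture tests.

The usual calculation follows from how plaques form. A stock with titer T on a given strain, plated in volume V at dilution d, gives an expected count of N = T × V × d. Hence T = N / (V × d), in plaque-forming units per milliliter when V is in milliliters and d is a fraction such as one millionth. Because every strain receives the same stock, efficiency of plating is the titer on the test strain divided by the titer on the isolation host.

She should plate tenfold dilutions on each cleared strain, since a concentrated drop can clear a lawn without productive infection. Strains giving discrete plaques can be reported as this phage's hosts, with their efficiencies.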